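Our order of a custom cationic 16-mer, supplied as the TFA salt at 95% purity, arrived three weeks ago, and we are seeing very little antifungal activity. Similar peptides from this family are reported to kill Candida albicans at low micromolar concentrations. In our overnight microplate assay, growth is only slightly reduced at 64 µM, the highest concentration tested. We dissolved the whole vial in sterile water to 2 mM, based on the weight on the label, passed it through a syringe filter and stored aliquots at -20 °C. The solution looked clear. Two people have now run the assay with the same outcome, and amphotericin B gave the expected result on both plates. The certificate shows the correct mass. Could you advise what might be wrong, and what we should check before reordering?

My best bet is that the assay medium is masking the activity, with loss on the syringe filter next. Amphotericin B tolerates salt and did not go through that filter, so it rules out neither.

1. The conditions may differ from the published ones. Many low micromolar figures come from short killing assays in dilute buffer. Salts and divalent cations in RPMI or rich broth weaken peptide binding, and overnight incubation allows degradation and regrowth. Salt tolerance varies even within a family, so yours could fail in a medium where a close relative works.

2. The filter may have retained peptide. Measure the stock by A280 if it contains Trp or Tyr, or otherwise by amino acid analysis or HPLC against a standard. Counterions and water commonly account for 20 to 40% of the label weight, although that alone cannot explain your result. Next time, skip filtration or use low-binding PVDF.

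3. Peptide may be sticking to the plastic. Use polypropylene plates and low-binding tubes, and dilute in 0.01% acetic acid with 0.2% BSA.

4. The peptide may differ from its active relatives. Compare your order with the papers, especially for C-terminal amidation and any disulfides. A correct mass only shows that it matches what was ordered.

I would check the stock concentration and run one killing experiment. Incubate washed, log-phase cells at 100,000 per mL with 1 to 64 µM peptide for two hours at 30 to 37 °C. Do this in 10 mM sodium phosphate at pH 7.4, in the same buffer with 150 mM NaCl, and in your usual medium, then dilute and plate for counts. Include peptide-free controls and, if possible, a known active peptide.

Killing only in plain buffer means that the peptide is salt sensitive, and reordering the same sequence will not help. A more hydrophobic, Trp-rich relative may cope better, but check its activity in medium before committing to it. Killing in your medium too suggests overnight degradation or regrowth. If nothing dies despite a verified concentration, ask the supplier to repeat the LC-MS on your stock. If that passes, the sequence is probably weak, so order a published active relative as your benchmark.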